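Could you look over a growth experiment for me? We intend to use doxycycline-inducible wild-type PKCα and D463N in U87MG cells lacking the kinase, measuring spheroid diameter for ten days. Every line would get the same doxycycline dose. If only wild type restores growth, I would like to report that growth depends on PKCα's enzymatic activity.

That claim needs a second inactive mutant. D463H and D463N both lack activity, but in U87MG only D463H follows wild type after activation, likely because D463N binds ATP so poorly. Failure of D463N alone could reflect a lost non-catalytic function.

First, add D463H and empty-vector lines. Adjust doxycycline separately for each construct to give equal, near-endogenous protein, since equal doses need not do so.

Next, verify how your mutants behave, because results are mixed across laboratories. Sample after 0, 4 and 24 hours in 500 nM PMA, and assess phosphate loss, protein loss and solubility in 1% Triton X-100.

Then grow all four lines as spheroids. Rescue by either mutant means growth can proceed without catalysis here. Watch for growth beyond wild type, as D463H causes tumors in knock-in mice and might bypass a normal requirement. Should both fail, measure ATP binding and then try acute inhibition, allowing for conformational effects of ATP-competitive drugs.

Build your report around the mutant whose regulation matches wild type.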